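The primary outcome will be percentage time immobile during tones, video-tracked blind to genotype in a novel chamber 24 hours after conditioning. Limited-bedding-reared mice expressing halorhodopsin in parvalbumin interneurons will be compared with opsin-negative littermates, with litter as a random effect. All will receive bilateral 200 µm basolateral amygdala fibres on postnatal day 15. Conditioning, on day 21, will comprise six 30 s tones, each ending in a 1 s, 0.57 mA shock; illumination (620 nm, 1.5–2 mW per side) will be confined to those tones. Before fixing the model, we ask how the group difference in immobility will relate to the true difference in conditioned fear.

I first ask whether silencing parvalbumin cells could change movement or anxiety and so masquerade as fear. It could while the light is on, but illumination totals only three minutes, and scoring occurs a day later without it. Halorhodopsin currents stop almost immediately, and chloride shifts recover within seconds to minutes. A confound would require a lasting change in general immobility, which seems unlikely and should appear before the first test tone. Any altered processing of the tone or shock during training, including rebound at light offset, would change the fear actually acquired, so it belongs to the effect being measured.

I also consider heating, visible light and surgical damage. Heating should be slight at 1.5–2 mW of red light, and opsin-negative littermates share the implants and illumination, so these effects should largely cancel.

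I therefore expect the group difference in immobility to follow the true difference in conditioned fear in direction and approximate size, with some compression if scores approach the ceiling. I would keep the planned model, with genotype as a fixed effect and litter as a random effect, and report pre-tone immobility alongside it.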